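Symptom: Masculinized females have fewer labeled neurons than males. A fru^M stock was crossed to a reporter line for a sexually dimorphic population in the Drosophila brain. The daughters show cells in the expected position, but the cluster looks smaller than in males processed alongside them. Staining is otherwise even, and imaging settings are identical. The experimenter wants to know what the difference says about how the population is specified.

Possible cause: The allele opposite fru^M may be limiting the transformation. Tk-GAL4 neurons are fully specified in fru^M/fru^4-40 females but only partly in fru^M/+ females, although each carries one FruM-producing copy. This is established for one cell class, so compare both genotypes for yours.

Remedy: Introduce fru^4-40 into the reporter line, recombining third-chromosome transgenes as needed, and repeat with fru^M/fru^4-40 females. Never pool them with heterozygotes. Check the stocks for fru^FLP, a hypomorph that substitutes for neither wild type nor a null, and replace it with an outside recombinase such as Otd-nls:FLPo.

Run +/+, +/fru^4-40, fru^M/fru^4-40 and fru^F/fru^4-40 males alongside females without fru^M. Identify cells by FruM staining and projections, record weakly labeled ones, and compare hemibrain counts using ANOVA and Tukey's test. Confirm with traced, registered projection volumes.

Interpretation: Recovery over the deficiency implicates the allele combination. A remaining gap makes doublesex more plausible, since populations that depend on it, such as P1, are not masculinized even in that background.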